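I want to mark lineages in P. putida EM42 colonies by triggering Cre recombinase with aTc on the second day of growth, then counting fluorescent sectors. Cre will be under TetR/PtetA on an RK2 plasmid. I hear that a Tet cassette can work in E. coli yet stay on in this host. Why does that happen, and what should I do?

Nobody knows why. At least one cassette regulated in E. coli is indeed almost constitutive in an EM42 derivative, even on low-copy RK2. Other Tet designs switch in P. putida, and labs get different results, so test yours.

Swap Cre for GFP in that same plasmid. Grow your strain for 2 h with and without 0.5 µM aTc, beside empty-vector cells. Because recombination is permanent, also look for marked cells in untreated Cre cultures. Start tracing only once both GFP brightness and marking depend on aTc.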